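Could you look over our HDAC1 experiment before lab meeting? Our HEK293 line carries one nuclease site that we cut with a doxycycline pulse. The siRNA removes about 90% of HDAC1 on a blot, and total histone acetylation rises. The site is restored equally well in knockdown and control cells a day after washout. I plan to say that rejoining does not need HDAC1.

That conclusion depends on whether HDAC1 was missing from the break. Both your checks average over the whole cell, and the remaining tenth could be ample for one site.

1. Repeat the pulse alongside identically transfected non-targeting controls. Harvest before doxycycline, at washout, and about 4, 16, and 24 hours later, splitting each harvest for ChIP, western, and repair PCR. Keep the late samples, since delayed recruitment looks like absence early on.
2. Immunoprecipitate HDAC1, a substrate mark such as H3K56ac, total H3, and an IgG control. Amplify beside the cut, so broken molecules count, and at a distant locus. Confirm similar cutting.
3. Convert to percent input and subtract IgG. Wherever control HDAC1 clearly exceeds background, divide the knockdown signal by it. Normalize acetylation to H3.

If HDAC1 stays near background and acetylation stays high while rejoining proceeds normally, your claim is supported. If HDAC1 accumulates and acetylation falls, move to a degron and repeat the ChIP. For now, tell the lab that rejoining was unchanged at this depletion and the requirement is unresolved.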